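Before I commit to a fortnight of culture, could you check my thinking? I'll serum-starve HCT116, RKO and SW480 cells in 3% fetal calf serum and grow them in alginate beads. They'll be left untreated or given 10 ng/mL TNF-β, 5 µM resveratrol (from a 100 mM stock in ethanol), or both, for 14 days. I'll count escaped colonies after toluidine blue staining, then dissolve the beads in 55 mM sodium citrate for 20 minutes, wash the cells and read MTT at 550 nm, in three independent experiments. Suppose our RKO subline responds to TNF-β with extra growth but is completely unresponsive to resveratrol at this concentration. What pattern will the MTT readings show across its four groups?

If these cells ignore resveratrol, I need to ask whether anything accompanying it could still move the reading. Ethanol is the obvious candidate. Going from 100 mM to 5 µM is a 20,000-fold dilution, leaving 0.005% ethanol, or roughly 1 mM. Growth inhibition generally takes something like a hundred times more, and medium changes will not make it accumulate. A matched vehicle is tidy, but I expect no solvent effect, even over a fortnight.

Next I wonder about the colour itself. Resveratrol is a reducing polyphenol and can interfere with MTT, but 5 µM is little to begin with, and the cells are washed before the assay. Toluidine blue binds alginate and absorbs near the measurement wavelength, so it would matter if the beads were stained. However, the escaped colonies are on the dish, so I would simply lift the beads out before fixing or staining, and the dye never meets the MTT sample.

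Then there is the release step. Citrate dissolves the gel by chelating calcium, which also loosens cell contacts, and washing loses some cells. Twenty minutes at 55 mM is a mild, routine treatment, though, and all groups receive it. To erase the growth difference, it would have to remove a much larger fraction of the TNF-β-treated cells, and I see no reason for that if the beads dissolve fully. The alginate and 3% serum are likewise shared, and the extra growth with TNF-β is given.

I therefore expect two pairs of readings. Untreated and resveratrol-only RKO cells will be about equal, while TNF-β alone and TNF-β plus resveratrol will both be higher and about equal to each other. Neither the ethanol nor the processing should create an apparent resveratrol effect in this subline.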